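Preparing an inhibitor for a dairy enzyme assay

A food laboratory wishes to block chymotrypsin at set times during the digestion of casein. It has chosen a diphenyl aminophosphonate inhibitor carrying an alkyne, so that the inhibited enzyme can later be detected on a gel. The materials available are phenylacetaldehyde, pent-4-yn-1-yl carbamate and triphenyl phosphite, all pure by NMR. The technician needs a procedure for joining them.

The ordinary one-step condensation is appropriate. Special planning is required when the side chain contains an amine, as in lysine analogues. There, the mono-Boc aldehyde cyclises, the di-Boc aldehyde gives very little product, and the nitrogen is best introduced as an azide and reduced afterwards. Phenylacetaldehyde contains no nitrogen, so there is nothing to mask or release. Combine approximately equal molar amounts of the three reactants in dichloromethane, add catalytic copper(II) triflate, and stir overnight at room temperature. Purify by chromatography and confirm the product by NMR and mass spectrometry.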